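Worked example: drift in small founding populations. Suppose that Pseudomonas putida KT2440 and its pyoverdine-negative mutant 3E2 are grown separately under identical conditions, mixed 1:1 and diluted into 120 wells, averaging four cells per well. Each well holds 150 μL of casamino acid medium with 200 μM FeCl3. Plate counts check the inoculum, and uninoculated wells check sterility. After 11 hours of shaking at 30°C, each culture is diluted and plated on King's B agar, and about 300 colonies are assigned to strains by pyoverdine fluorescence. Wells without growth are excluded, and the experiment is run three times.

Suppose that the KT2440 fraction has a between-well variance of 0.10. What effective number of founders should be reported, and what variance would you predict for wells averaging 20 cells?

My first concern is whether the marker is neutral, since pyoverdine costs something to make and helps when iron is scarce. With 200 μM FeCl3, though, its synthesis is strongly repressed and neither strain needs it. Even a 1% growth difference per generation over roughly ten to fifteen generations would move a 50:50 well only to about 53:47 or 54:46, barely changing the variance. Fluorescence returns on low-iron King's B, so scoring still works.

Counting 300 colonies adds a variance of about (0.25 − 0.10)/300, or 0.0005, which is also negligible. I can therefore define the effective founder number by variance = p(1 − p)/Ne, giving 0.25/0.10 = 2.5.

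Can I scale that directly to a larger inoculum? Founder numbers are Poisson distributed, and the variance depends on the mean of 1/n among occupied wells. At a mean of four, that is about 0.33, so sampling alone gives a variance of 0.082, equivalent to three founders. The remaining 0.017 or so plausibly comes from founders contributing unequally, for instance through different lag times. If c is the squared coefficient of variation of their contributions, a well with n founders has a variance of roughly 0.25(1 + c)/(n + c), and c near 0.45 fits the observation. At a mean of 20, sampling alone gives 0.013, unequal contributions raise that to just under 0.019, and counting adds about 0.0008. That is practically the same as dividing 0.10 by five.

I would report about 2.5 effective founders, understood as a variance-equivalent number rather than a cell count. For wells averaging 20 cells, I would predict a variance of about 0.02, corresponding to roughly 13 effective founders.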